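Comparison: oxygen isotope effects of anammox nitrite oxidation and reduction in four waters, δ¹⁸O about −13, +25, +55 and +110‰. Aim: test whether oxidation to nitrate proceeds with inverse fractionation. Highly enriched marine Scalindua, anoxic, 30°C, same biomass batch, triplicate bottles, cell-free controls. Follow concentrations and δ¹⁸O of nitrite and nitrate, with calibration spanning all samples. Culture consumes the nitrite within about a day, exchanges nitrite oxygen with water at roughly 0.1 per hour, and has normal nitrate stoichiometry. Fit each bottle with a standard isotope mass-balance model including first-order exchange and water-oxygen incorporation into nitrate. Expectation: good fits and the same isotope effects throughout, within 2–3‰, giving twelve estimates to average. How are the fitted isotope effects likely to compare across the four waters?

The enzymes shouldn't care how much oxygen-18 is in the water, so the true effects ought to match. Calibration covers your range, and the cell-free bottles cover abiotic changes. But what does the fit actually have to separate?

Exchange at 0.1 per hour has a half-time of seven hours, so nitrite is moving towards equilibrium with water throughout its consumption. Your waters span 123‰. If the starting nitrite is near natural abundance, it begins fairly close to equilibrium in the lightest water and over 100‰ away in the heaviest, averaging perhaps 40‰ away over the day.

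Now, the model includes exchange, but how accurately? A 10% rate error on that 40‰ gap is 0.4‰ per hour. With nitrite turning over at roughly 0.08 per hour, absorbing that error takes about 5‰ of apparent fractionation. That already exceeds your tolerance.

And fitting the bulk rate well doesn't settle it. Nitrite inside the cells may exchange further before oxidation, and nitrite oxidoreductase is reversible, so extra water oxygen could enter nitrate with perfectly normal net stoichiometry. If just a tenth of the nitrite-derived oxygen were additionally replaced, the oxidation estimate would shift by about 4‰ in the heaviest water, and very little near equilibrium. That could obscure or mimic a modest inverse effect.

Would the residuals warn you? Not necessarily, because within one bottle the adjustable isotope effects can absorb much of the error. Triplicates would share it too. Oxidation also trades off against fractionation during water incorporation, so its sign depends on constraining that term.

So I'd expect good fits and close triplicates, but estimates that shift systematically with water δ¹⁸O, probably by more than 2–3‰, especially for oxidation. Rather than averaging the twelve, fit all four waters jointly with shared isotope effects and a free extra-exchange term, and claim inverse fractionation only if its sign survives the plausible range of water-incorporation effects.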